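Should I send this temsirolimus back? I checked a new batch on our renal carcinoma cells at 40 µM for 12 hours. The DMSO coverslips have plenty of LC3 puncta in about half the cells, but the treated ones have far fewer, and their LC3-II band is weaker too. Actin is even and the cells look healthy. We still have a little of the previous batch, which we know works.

Run the trusted batch beside the new one, each with and without 40 µM chloroquine, to learn which way active drug moves LC3 in your cells. Such punctate controls suggest high basal flux, where mTOR inhibition can accelerate autophagosome clearance more than formation. Demanding a rise could therefore reject good drug. This fall has limited, high-dose evidence behind it, so your reference decides. Keep the batch if both readouts fall within the range from three independent reference runs, chloroquine prevents the fall, and phospho-S6 disappears with drug alone.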